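To find drugs that kill dormant malaria parasites, screeners treat infected liver cells and count the parasites remaining. Counts often fall with dose and then rebound as the host cells sicken, possibly because disposing of damaged parasites takes a healthy cell. An effective compound may therefore be discarded.

Whenever an assay needs the cell's cooperation, a treatment that withdraws it can conceal a real event.

**Worked case: choosing a denominator**

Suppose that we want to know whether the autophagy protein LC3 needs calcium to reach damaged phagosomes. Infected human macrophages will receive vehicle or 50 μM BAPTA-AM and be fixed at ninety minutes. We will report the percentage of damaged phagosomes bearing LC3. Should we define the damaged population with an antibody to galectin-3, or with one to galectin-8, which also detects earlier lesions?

A phagosome enters this denominator only if the treated cell marks it, much as a parasite counts as killed only if the cell removes it. Should chelation prevent marking, the denominator would almost vanish. We might conclude that LC3 is absent because there is no damage, and miss its calcium dependence. Screeners can retreat to a lower dose, but here that could weaken the very perturbation under study.

The marker must therefore tolerate the treatment. Galectin-8 does not: its arrival seems to rely on calcium escaping locally, and BAPTA-AM virtually abolishes it at phagosomes that are still damaged. Define the population by galectin-3, whose recruitment continues. Segment every channel independently, include uninfected controls, and score LC3 and co-stained galectin-8 as two separate responses. Restrict the conclusion to the extensively damaged phagosomes that galectin-3 favours.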